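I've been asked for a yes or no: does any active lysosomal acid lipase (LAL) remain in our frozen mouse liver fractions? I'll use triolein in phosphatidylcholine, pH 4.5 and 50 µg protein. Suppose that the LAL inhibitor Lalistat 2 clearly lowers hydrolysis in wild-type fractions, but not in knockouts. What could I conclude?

My droplets are a pared-down imitation of the real thing, and interactions weaken when their supporting structure is missing. I'm reminded of a protein fragment whose weaker binding motif engages poorly after denaturation, possibly through lost local folding.

LAL likewise underperforms without negatively charged phospholipids, and knockout totals can even match wild type. That would mislead me if I wanted the size of the deficiency. But I'm asked only whether any activity survives, and weak activation can't create an inhibitor-sensitive signal confined to wild types.

I could answer yes. Charged lipids matter for measuring how much LAL contributes, but this conclusion stands without them, so I'll run the phosphatidylcholine assay as written.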